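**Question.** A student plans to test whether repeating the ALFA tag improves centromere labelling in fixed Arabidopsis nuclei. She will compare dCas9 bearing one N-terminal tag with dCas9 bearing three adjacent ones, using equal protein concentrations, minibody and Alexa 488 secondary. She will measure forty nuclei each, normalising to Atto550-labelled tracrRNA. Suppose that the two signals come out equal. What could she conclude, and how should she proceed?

**Model answer.** The design samples only the bottom of a range, using closely packed sites read by large molecules. A few such sites may behave as one, perhaps because the first occupant obstructs the rest, whereas a longer row could accommodate several. A flat response at the start therefore says little about what follows.

Here a run of three ALFA tags is expected to match a single tag, possibly through crowding of the antibodies. She could conclude that three give no advantage. If she concluded that repetition is useless, she would abandon a roughly fivefold gain.

The shape of the remaining curve cannot be deduced from crowding, and must be known. With this detection, signal increases almost proportionally from three tags to twelve. Three at each terminus gives about two and a half times the single-tag signal, and six at each terminus about twice that again. Twelve at each terminus labels more weakly with more background. Nor do short linkers measurably help, although crowding might suggest that they would.

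She should add the three-plus-three and six-plus-six proteins at the same concentration, compare absolute brightness and background as well as the normalised signal, and expect to choose six plus six for routine staining.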